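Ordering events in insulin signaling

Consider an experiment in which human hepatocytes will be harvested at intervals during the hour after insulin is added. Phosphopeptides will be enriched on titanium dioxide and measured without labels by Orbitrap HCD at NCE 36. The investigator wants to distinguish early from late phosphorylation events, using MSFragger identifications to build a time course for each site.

Time courses are built from identified spectra, so the search comes first. At NCE 35–37, phosphate is best searched entirely as a labile mass offset. Also allowing it as a variable modification seems more complete, yet offsets alone yield approximately 15% more label-free matches. At NCE 25, the two approaches tie. For this experiment, remove variable phosphate, activate labile mode, and specify 0, 79.96633, 159.93266 and 239.89899 Da on serine, threonine and tyrosine. Summed offsets do not locate individual phosphates, so follow with a localization tool such as PTMProphet and plot the confidently assigned sites over time.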